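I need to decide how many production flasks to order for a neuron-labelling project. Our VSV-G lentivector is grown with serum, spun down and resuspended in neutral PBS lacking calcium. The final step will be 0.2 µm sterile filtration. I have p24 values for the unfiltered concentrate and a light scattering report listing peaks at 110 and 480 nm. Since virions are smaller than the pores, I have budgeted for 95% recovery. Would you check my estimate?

Your flask count depends on what the 480 nm peak contains. It is probably vector, because these virions associate when purification strips away serum protein. A filter can then retain around half the p24, which would nearly double your requirement. Peak intensities cannot give the exact loss, because large objects scatter disproportionately.

Run a small pilot before ordering. Mix aliquots at several vector dilutions with graded serum up to 10%, keeping pH under 7.4. Measure them beside serum blanks at fixed settings. The large peak should recede as the serum-to-virus ratio climbs, and anti-VSV-G magnetic beads should remove it from untreated stock.

Then filter treated and untreated aliquots. Retained scattering and improved recovery support real dispersal. Assay p24 and transduction before and after filtration under matched serum, pH, calcium and standing time, because both readouts depend on aggregation state.

Calculate flasks as required transducing units divided by the product of unfiltered units per flask and measured fractional recovery. If your neurons must remain serum-free, use the untreated recovery. Losses vary with formulation, so rely on your pilot.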